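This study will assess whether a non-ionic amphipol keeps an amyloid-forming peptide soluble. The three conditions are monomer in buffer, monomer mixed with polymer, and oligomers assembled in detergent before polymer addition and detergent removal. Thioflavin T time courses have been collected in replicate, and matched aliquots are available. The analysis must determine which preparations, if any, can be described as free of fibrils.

Classification will require negative-stain electron microscopy, because both polymer conditions may fluoresce weakly while containing different species. Aβ42 that meets amphipol as monomer can produce many fibrils with barely any signal, whereas its detergent-formed oligomers remain fibril-free once trapped. Polymer may shield fibrils from the dye, and replication would not expose that bias. The mechanism is unproven and its generality is unknown.

Once the buffer control has fibrillated, all conditions will be sampled together. Aliquots will be diluted to about 15 μM, adsorbed for one minute on glow-discharged carbon grids, and stained with 0.75% uranyl formate. Several fields will be assessed for fibril abundance and attached particles. Polymer alone will also be imaged, since empty particles can resemble oligomers.

Weak fluorescence with numerous fibrils will be classified as under-reporting. Weak fluorescence without fibrils will count as support for suppression, and the soluble species will then be characterized by size exclusion chromatography and limited proteolysis.

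Any numerical estimate will use the sedimented fraction, calculated after centrifugation as 1 − (supernatant concentration / total concentration). Inhibition will be claimed only where independent evidence agrees.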